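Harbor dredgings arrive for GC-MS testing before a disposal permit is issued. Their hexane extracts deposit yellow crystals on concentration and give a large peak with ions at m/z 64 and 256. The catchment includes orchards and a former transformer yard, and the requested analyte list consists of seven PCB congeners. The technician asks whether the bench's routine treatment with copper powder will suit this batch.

1. Shake the extracts with activated, rinsed copper powder as usual, because PCBs tolerate it. Choosing coarse granules over powder matters when the targets include unknowns or pesticides such as heptachlor, malathion, ethion and diazinon, which powder can degrade. This request covers only PCBs, so nothing needs changing.
2. Add more until fresh metal stays shiny, since blackening means sulfur is still reacting.
3. Draw off the liquid to end contact, add internal standard, and inject.
4. Verify that the sulfur peak has vanished and that the routine blank and spike pass, so the batch can be reported.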